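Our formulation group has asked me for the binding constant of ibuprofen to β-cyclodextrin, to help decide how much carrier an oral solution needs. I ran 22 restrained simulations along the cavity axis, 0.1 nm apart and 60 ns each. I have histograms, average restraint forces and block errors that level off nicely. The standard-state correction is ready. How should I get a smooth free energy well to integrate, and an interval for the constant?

The usual route is a Gaussian process with its noise fixed at your block variances, but that treats sampling error as the only source of residuals. Kernel mismatch and numerical error contribute too. To accommodate them, the learned length scale can collapse, producing false dips that your binding integral weights exponentially.

Instead, build the joint value and derivative covariance K from a squared-exponential kernel with length ℓ and amplitude w. Set C = K + blockdiag(σf²I, σd²I), with one unknown noise for histogram free energies and another for forces.

Remove window offsets through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks each histogram value's window and is zero for forces. For data y, add ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] to the log densities of broad normal priors on the four log parameters, and run the No-U-Turn sampler.

For each draw, generate a conditional profile and calculate its binding constant. Their spread gives your interval, which may still be too narrow. This approach has had limited testing, so check the well against a weighted histogram profile wherever sampling is good.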